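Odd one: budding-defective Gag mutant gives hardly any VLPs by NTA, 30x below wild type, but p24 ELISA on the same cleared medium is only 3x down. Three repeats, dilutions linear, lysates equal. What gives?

Most likely, much of the mutant's p24 isn't in VLPs. ELISA counts soluble Gag and fragments, while NTA only sees particles large enough to track. If wild type is 100 units, your mutant has about 33 units of p24 but only about 3 units' worth of particles. Blocking release need not hold back free Gag, so a modest leak would barely affect wild type, yet dominate the mutant. Your 3-fold is therefore probably a lower bound on the particle defect, though this doesn't hold in every system, so check yours.

The quickest test is to spin equal volumes of both media through 20% sucrose at 100,000 g for 90 minutes, then run the ELISA on input, supernatant and pellet. Compare the fraction that pellets in each, and check that the amounts add up to the input, since losing a tiny pellet exaggerates the defect. Blot the same fractions for Gag.

- If mutant p24 stays on top, it is free protein, possibly from damaged cells. Equal lysates don't exclude this, since a little lysis is enough. Check LDH release, use less DNA, change the medium after transfection and harvest at about 24 hours.

- If it pellets, Gag may be in aggregates, debris or a few oversized particles, which carry plenty of antigen per NTA count. Try a 0.45 µm filter and look for a selective loss of mutant p24. Alternatively, particles may be too small or dim to track, so check the size distributions and raise the camera level for both samples.

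- If your construct includes protease, the blot may show different processing. Many p24 kits read cleaved capsid better than Pr55, which can distort the ratio despite linear dilutions. In that case, quantify all Gag bands on the blot.

If the fractions are ambiguous, treat with proteinase K with and without Triton, then blot. Enveloped Gag survives unless detergent is present, whereas free Gag and bare aggregates are digested. Thin-section EM of the cells is the fallback for seeing stalled or abnormal buds.

I'd report release as pelletable Gag divided by total Gag in cells plus pellet. Include mock-transfected medium in the NTA too, because background vesicles could mean the true defect exceeds 30-fold.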